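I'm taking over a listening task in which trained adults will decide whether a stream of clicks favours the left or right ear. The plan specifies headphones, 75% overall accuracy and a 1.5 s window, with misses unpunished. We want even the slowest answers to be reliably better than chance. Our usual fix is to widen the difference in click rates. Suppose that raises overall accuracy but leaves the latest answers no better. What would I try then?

That fix improves the information while leaving a learnable time limit in place. Yet the quality of a decision also depends on how much support the decider insists on, and that may dwindle as the limit approaches. Once it nears zero, better input helps little.

Clearer clicks would let more trials finish early, while those still undecided near 1.5 s might be settled on almost nothing. I could waste weeks making the sounds easier. With visual motion, an unpenalized window can produce very few misses and a gradual fall to roughly chance for easy and hard stimuli alike, probably through such a declining requirement. Labs don't all agree even there, so for hearing I can only suspect it.

I'd therefore test it before changing the sounds again. For each listener and difficulty, I'd count omissions, fit a piecewise logistic curve of single-trial accuracy against response time, and evaluate it at 1.5 s. If I'm right, both curves should drop steeply to near 50%, with misses staying rare. I'd then compare fixed and collapsing bounds, allowing drift variability in each, on predicted omissions and late accuracy as well as BIC. If collapsing bounds win, I'll stop adjusting click rates and treat answers at the deadline as near guesses.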